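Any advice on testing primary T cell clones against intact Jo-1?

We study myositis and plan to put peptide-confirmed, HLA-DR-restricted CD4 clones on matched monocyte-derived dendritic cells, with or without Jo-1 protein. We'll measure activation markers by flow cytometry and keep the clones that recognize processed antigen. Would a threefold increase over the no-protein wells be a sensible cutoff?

Best answer: It is sensible only where those wells are quiet. With another autoantigen, Ro60, a Jurkat TCR reporter can respond strongly to dendritic cells without any added protein. A clone behaving that way could fail your cutoff despite being specific. It isn't established that this carries over to Jo-1 or primary cells, so check each clone.

Add the same donor's monocytes or PBMCs, which may have lower backgrounds, and label your clones so you can gate on them. Test all presenters empty and with immune complexes. The Ro60 recipe is a reasonable first attempt: preincubate protein with high-titer patient IgG for an hour or more, then dilute tenfold to 2 and 20 µg/mL, respectively. Include unrelated complexes and Jo-1 with healthy IgG.

Run anti-HLA-DR and isotype at 10 µg/mL in both empty and loaded wells. Inhibition shows a need for HLA-DR without revealing what the clone sees.

Keep clones with high, blockable backgrounds, and decide on processing from a blockable rise over controls on presenters that are quiet when empty.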